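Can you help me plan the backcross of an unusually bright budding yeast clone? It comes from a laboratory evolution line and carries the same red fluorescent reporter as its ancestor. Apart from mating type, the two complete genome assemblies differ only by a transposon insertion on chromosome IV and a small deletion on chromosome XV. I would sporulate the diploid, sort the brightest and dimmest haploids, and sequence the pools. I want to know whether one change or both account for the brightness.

One round of meiosis will answer this. Your two candidates lie on different chromosomes, so they assort independently and give you all four combinations straight away.

Crosses between distantly related yeasts are harder, because a chromosome segment can carry several variants that affect the reporter. In that setting, three meioses yield considerably more loci than one, and sorting again does not bridge the gap. The benefit varies from lab to lab, which is why it gets checked against one-meiosis progeny. But further meioses work by shortening linked blocks, and each of your changes is already alone on its chromosome. It has no neighbor to oppose it or to share its peak.

Collect haploids of one mating type, gate for size, and sort each 5% tail of size-corrected red fluorescence. Measure the frequency of the insertion and of the deletion in both pools. A change that raises expression will be enriched among bright cells, while a neutral one will be about equally common in both. Go ahead with the single backcross and assign the effect from those frequencies.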